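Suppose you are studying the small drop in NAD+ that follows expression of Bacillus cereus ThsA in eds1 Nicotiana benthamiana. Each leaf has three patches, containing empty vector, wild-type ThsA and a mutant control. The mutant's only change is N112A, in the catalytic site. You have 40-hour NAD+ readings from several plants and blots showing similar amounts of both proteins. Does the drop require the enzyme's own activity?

Before trusting a mutant control, ask which job its altered residue performs. Trouble arises with ThsA when someone changes the SLOG pocket to prevent sensing. That domain appears to hold the NADase in check too, so the supposed negative can become more active than wild type and even kill the leaf. Such a mutant has to be compared with unstimulated wild type in the same host before anyone relies on it.

Now look at our construct. N112A disables catalysis, and the sensor is untouched. We have done nothing to loosen the restraint, and this is the ordinary negative control for NADase activity.

So we analyse the experiment as planned. Convert the readings to NAD+ using the standard curve, normalise to tissue mass, and compare patches within each leaf, treating plants as the replicates. If wild type lies below N112A while N112A resembles empty vector, conclude that the drop requires ThsA catalysis. Do not be surprised if all three patches stay green, because a leaf can tolerate mild depletion.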